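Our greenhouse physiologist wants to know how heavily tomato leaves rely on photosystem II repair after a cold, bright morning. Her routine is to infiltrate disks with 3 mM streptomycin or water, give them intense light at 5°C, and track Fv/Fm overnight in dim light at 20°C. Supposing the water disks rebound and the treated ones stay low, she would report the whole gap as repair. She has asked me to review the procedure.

The usual subtraction assumes that streptomycin changes nothing but repair, and fluorescence alone cannot establish that. In detached Arabidopsis, pea and tobacco leaves, the drug largely stops the reconversion of zeaxanthin after severe light stress in the cold. It also slows reconversion after moderate stress, even when Fv/Fm matches the controls. Treated leaves thus differ in a pigment associated with sustained quenching as well as in repair. Whether tomato does the same is unsettled, so she should assume neither that it shares the effect nor that it escapes.

I recommend separate replicate disks from both treatments before exposure, at its end and at intervals through 16 h of recovery. She should darken each for 5 min, read Fv/Fm, freeze it in liquid nitrogen and run a centrifuged, filtered acetone extract on reversed-phase HPLC. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), the de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z).

She should keep her repair interpretation only if this value matches between treatments throughout recovery, and otherwise report the gap as confounded by zeaxanthin retention.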